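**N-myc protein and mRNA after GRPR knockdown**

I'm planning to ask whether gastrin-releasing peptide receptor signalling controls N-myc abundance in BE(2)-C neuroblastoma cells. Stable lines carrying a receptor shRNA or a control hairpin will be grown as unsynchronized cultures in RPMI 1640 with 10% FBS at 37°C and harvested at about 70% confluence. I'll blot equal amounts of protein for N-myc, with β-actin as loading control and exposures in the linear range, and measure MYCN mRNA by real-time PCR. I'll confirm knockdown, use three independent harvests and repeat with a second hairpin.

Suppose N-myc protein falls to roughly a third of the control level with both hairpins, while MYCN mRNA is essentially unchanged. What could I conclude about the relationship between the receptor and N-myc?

The blot reports steady-state N-myc as a share of cellular protein, averaged across the culture, while the PCR reports transcript abundance. N-myc is plentiful in these MYCN-amplified cells, so a threefold drop in the linear range is a substantial signal. If the receptor had no influence, both hairpins should leave that band near control levels, and a shared off-target effect is unlikely.

Receptor knockdown could slow proliferation and redistribute cells across the cycle, which matters because N-myc turnover varies with phase, notably in mitosis. But amplified cells express N-myc throughout interphase, and mitotic cells are a small minority. As a rough illustration, if G1 cells held half as much N-myc per unit protein as the rest, raising the G1 fraction from 50% to 80% would lower the average by only 20%. Reaching one third would require a near-complete arrest in a phase with very little N-myc. That is implausible in stable lines that keep expanding and are harvested at matched confluence.

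Normalisation could also mislead if knockdown changed β-actin along with cell shape. Actin would have to triple as a share of total protein to create this result, however, and that would be obvious with equal protein loading.

You could conclude that the receptor is needed to maintain normal N-myc protein levels in BE(2)-C cells under these conditions, and that it acts mainly at a post-transcriptional level. The result would not show that the link is direct, or distinguish reduced translation from faster degradation. Weaker PI3K–AKT signalling, allowing more GSK3β-dependent N-myc turnover, is a plausible route. A cycloheximide chase, supported by proteasome inhibition, would be the next step: if degradation explains the whole fall, the half-life should shorten roughly threefold, whereas an unchanged half-life would point to reduced synthesis.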